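An error bar leaves out any source of uncertainty that stayed fixed while the repeats were collected.

Biologists meet this when dating a lineage from DNA and one distant fossil. Resampling the data gives a narrow age range, but aligning or filtering the sequences differently can move the date well beyond it, probably by altering relative branch lengths in the tree.

Breast tumour subtyping likewise depends on a reference set against which gene expression is centred. Each call looks definite, but borderline tumours switch subtype when another reference is drawn. In both fields, you discover the dependence by redoing the job from a different start.

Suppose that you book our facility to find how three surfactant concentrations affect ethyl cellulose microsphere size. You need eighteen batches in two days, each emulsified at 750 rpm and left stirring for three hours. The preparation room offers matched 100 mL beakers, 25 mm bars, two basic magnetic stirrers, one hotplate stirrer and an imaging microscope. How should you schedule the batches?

Your workload will spread a size-determining step across several machines. If each condition stays on one, its replicates will all carry that machine's offset while looking reassuringly precise. The stirrer then acts as the alignment or reference set does, and your ranking of concentrations could partly be a ranking of our equipment. Unlike those analysts, you cannot rerun the same data under another choice, so the variation must be built into production.

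For PEG-PLGA particles, changing stirrer model at an unchanged setting can alter mean diameter by about a third. The evidence is slight, and for ethyl cellulose the effect needs measuring, however unlikely a speed calculation makes it seem. Make two independent batches of every concentration on each stirrer, keeping vessel, bar and addition method constant. Fit log(mean diameter) = formulation + stirrer + interaction, counting batches as replicates. Check the surfactant trend within each stirrer, and report separate effects if they differ.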